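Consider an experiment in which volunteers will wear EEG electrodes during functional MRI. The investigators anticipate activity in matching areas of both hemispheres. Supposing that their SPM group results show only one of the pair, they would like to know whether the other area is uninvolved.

**How can such a picture arise?**

Cortex can appear dark enough in these recordings for SPM to discard it. Exclusion in one volunteer leaves it untested for the whole group.

**What should be examined first?**

View individual and group masks over anatomy, and seek matching dark patches in the mean images.

**What if usable cortex was excluded?**

Multiply each volunteer's normalised, smoothed volumes by G / M, the group mean image over their own, avoiding near-zero denominators. This is workable, although not shown to improve on changing the mask. Refit, confirm coverage and compare the hemispheres' temporal signal-to-noise before judging the area.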